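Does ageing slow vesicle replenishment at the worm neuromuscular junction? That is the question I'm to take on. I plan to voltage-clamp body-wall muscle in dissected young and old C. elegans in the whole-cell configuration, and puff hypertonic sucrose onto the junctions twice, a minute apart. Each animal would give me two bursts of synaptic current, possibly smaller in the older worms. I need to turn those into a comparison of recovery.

Most people would start by reading second charge over first as the fraction replenished. What stops me is that, in cultured mouse hippocampal neurons deficient in synaptotagmin-1, -7 or both, the pipette-to-cell access resistance roughly doubles between sucrose pulses 40 s apart. Whether worm muscle behaves likewise is an open question. If it does, my second burst should read too small, especially in the age group with bigger currents.

Checking costs almost nothing. I'll null the pipette capacitance, step 5 mV negative 100 ms before each puff, and take resistance as the step divided by the capacitive peak. For each age, I'll report the two values and their ratio.

If resistance goes up, fresh preparations will get isotonic puffs. An increase with those would send me back to the puffer or the stability of my patch. An increase with sucrose alone would point to that solution.

Even with steady resistance, I'll multiply current I by uncompensated resistance R and compare this lost voltage with V, the distance from holding to reversal potential. For a sizeable loss, I'll try series resistance compensation first, adjusting it ahead of each puff. I'll also rescale the traces pointwise to I/(1 − IR/V), using absolute values, and only then subtract the plateau and integrate.

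My bench neighbour might ask, "But are you sure that will work in worms?"

No, I'm not. It comes from circuit reasoning, requires a linear conductance, and can't repair poorly clamped membrane or resistance that shifts in mid-puff. So I'll claim a fraction replenished only if both voltage errors are negligible. Otherwise, I'll record both ages identically and report rough relative recovery at one minute. If the ages differ in resistance change or voltage error, I'll claim an ageing effect only if it remains after correction.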